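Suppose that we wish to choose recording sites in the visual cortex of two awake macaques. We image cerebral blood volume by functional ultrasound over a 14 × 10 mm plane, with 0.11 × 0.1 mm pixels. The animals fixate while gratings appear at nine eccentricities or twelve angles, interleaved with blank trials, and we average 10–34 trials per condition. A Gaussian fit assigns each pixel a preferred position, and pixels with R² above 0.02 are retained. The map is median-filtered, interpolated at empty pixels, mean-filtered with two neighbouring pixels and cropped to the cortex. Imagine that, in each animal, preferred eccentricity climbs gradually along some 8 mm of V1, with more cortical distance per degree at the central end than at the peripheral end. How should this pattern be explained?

The first thing I want to know is whether the processing could have built this gradient. An R² threshold of 0.02 is permissive, so some retained pixels will have noisy preferences, and filtering and interpolation will make neighbours resemble each other. But those filters act over a few pixels, roughly 0.3–0.5 mm, whereas the trend spans 8 mm, or about 75 pixels. That leaves roughly 15–25 largely independent stretches. Smoothed noise would give small islands of random preference, with almost no chance of ordering that many stretches, let alone in both animals. Interpolation could draw a long ramp only if the measured pixels were separated by gaps of millimetres, which would be obvious in the unfilled map, and nothing described suggests that.

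Next I wonder whether blur or limited sampling could create the changing slope. Vascular spread and fixation errors broaden tuning, and fits become less reliable near the smallest and largest eccentricities tested. Those effects could distort the endpoints, but blur of roughly a millimetre or less would not bend the whole progression. For comparison, macaque V1 devotes very roughly 3–5 mm to a degree at 2° eccentricity and about 1 mm at 10°. A severalfold change of that kind is much larger than the distortion I would expect, and it runs in the observed direction.

I would explain the pattern as the retinotopic map of V1 with cortical magnification. Neighbouring cortex represents neighbouring visual positions, and central vision receives more cortex per degree, reflecting dense retinal sampling and further expansion along the pathway. The map is suitable for choosing recording sites, preferably in well-fitted regions. For numerical magnification values, I would measure along the cortical ribbon and allow for the plane cutting obliquely across the eccentricity gradient.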